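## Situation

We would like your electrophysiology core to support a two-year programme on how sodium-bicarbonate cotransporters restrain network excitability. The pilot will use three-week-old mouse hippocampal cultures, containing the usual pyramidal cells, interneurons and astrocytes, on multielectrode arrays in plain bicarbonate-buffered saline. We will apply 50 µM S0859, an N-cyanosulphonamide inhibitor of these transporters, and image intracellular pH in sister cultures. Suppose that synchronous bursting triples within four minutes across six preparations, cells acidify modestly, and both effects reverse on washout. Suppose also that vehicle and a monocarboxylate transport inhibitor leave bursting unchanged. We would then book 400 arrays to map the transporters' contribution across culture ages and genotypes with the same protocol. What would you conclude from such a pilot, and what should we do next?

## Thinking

The pilot would show that S0859 reversibly increases bursting, but attributing that to the transporters depends on what else arrives with the drug. Solvent is covered by the vehicle. Monocarboxylate transport, which I know this compound also inhibits, is reasonably covered by your second control. Lasting toxicity and culture drift fit poorly with recovery on washout.

The acidification looks like confirmation, yet its direction bothers me. Modest acidification usually quietens hippocampal networks, and lower intracellular bicarbonate should, if anything, make GABA-A responses more hyperpolarising. A transporter explanation remains possible, for example through altered astrocytic control of extracellular pH. However, bursting itself acidifies neurons, so the pH change could be a consequence. Even if it reflects true transporter block, it need not cause the bursts.

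That leaves a direct action on something else. You are applying 50 µM of a fairly lipophilic molecule in saline with no protein to bind it, to a mature network held in check by interneurons. A rapid, reversible tripling of synchronous bursts is just what partial GABA-A receptor block would produce. I do not know that S0859 blocks those receptors, but none of your controls would detect it. Six preparations would reproduce such an effect faithfully, and 400 arrays could then map the maturation of inhibition across ages and genotypes under the wrong name.

I would first apply GABA to outside-out patches from these neurons, with and without 50 µM S0859, in bicarbonate-free HEPES solutions with fixed chloride and strongly buffered pH. The transporters have essentially no way to influence that current, so a reduction would expose a direct receptor action. Since a clean result clears only one alternative target, I would also test the drug on a few arrays after knocking down the main cotransporters in neurons and astrocytes, confirming loss of transport and room for bursting to rise. A persisting response would point away from them.

I am confident that the pilot alone cannot establish your mechanism, and I think an off-target effect is at least as likely. Hold the booking until these results are in.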